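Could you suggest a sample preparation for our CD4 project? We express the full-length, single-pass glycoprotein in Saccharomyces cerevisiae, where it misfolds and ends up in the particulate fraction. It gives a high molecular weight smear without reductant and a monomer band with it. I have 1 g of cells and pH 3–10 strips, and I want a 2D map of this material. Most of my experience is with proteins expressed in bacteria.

The standard bacterial approach is to wash the pellet with Triton X-100, but here that could cost you most of your CD4. Triton can enlarge membrane-embedded, disulfide-linked aggregates until they need SDS or guanidine, plus reductant, to dissolve. Leave it out from the start.

1. Disrupt the yeast in detergent-free buffer containing 50 mM sodium phosphate pH 7.2, 5 mM EDTA and 1 mM PMSF.
2. Clear for 5 minutes at 800 × g, then sediment the membranes for 45 minutes at 16,000 × g and 4°C.
3. Without washing, suspend them in 0.5 mL of 7 M urea, 2 M thiourea, 2% CHAPS and 75 mM DTT. Rotate for one hour at room temperature.
4. Centrifuge for 45 minutes at 16,000 × g and 20°C. Focus the supernatant with 0.5% ampholytes.

I can't promise that CD4 behaves like the few proteins behind this advice. Boil the residue in 4% SDS with DTT and immunoblot the same share of each fraction. If an earlier, Triton-washed preparation refuses to dissolve, use it for reducing SDS-PAGE and make fresh membranes for the map.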